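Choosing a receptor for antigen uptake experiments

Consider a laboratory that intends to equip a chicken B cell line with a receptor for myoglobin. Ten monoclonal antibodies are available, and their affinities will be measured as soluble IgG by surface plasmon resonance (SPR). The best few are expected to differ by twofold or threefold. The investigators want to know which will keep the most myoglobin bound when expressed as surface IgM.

The antibodies will be measured in one format and used in another, and the gaps between them are small. Under those circumstances an anti-insulin clone about twofold weaker by SPR can retain antigen approximately ten times longer than its rival on cells. Receptor format or assay conditions may be responsible. The effect is established for one pair with a common heavy chain on immature mouse B cells, so with another antigen and species the order should be checked.

SPR serves as the coarse sort. Every clone within severalfold of the best is then expressed on the membrane, with a nonbinder as control. A Fab stain allows gating on equal receptor density without crosslinking.

Singly biotinylated myoglobin is titrated to saturation on ice, and occupancy is calculated as (signal − background)/(saturating signal − background). Loaded cells are then chased with excess unlabeled myoglobin. Fitting signal = background + amplitude × exp(−koff × t) gives a half-life of 0.693/koff.

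Extrapolation to animals requires confirmation at 37 °C with the antigen present in the host. For the cell line, occupancy and retention should decide the choice.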